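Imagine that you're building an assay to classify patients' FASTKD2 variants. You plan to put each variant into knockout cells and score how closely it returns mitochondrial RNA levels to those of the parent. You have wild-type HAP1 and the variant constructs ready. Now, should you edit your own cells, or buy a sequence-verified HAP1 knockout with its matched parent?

Either choice depends on the parent making FASTKD2, and HAP1 may not. Laboratories get different results with their stocks. Without that protein, the knockout removes nothing, and a dead variant could score as normal.

So test each candidate parent for FASTKD2 and its five relatives by RT-PCR and immunoblot, with 143B as your FASTKD2 positive control. Blot the family again in the knockout, because relatives can rise or fall. Choose whichever parent expresses the family, and if neither does, try another line that does.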